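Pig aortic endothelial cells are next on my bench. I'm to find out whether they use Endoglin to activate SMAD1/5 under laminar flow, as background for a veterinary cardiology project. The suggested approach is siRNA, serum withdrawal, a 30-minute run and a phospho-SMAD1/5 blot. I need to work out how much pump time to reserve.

One afternoon won't cover it. In human umbilical vein cells, the loss of signal after knockdown shows up in 0.2% serum but escapes detection in 20%, where a day of shear instead brings a pronounced gain. I can't assume pig aorta follows suit, but a starved snapshot would never tell me. My main comparison will be Endoglin versus scrambled siRNA in complete medium (20% fetal calf serum, 50 µg/mL endothelial cell growth supplement), lysed after 30 minutes and 24 hours of flow. I'm reserving the pump for two days per replicate.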